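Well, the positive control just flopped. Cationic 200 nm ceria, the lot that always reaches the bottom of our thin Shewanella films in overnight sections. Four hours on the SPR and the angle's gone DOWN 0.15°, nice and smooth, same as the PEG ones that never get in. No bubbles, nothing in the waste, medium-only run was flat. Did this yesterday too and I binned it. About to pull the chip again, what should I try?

Leave the chip in, keep dosing and plot the reflectivity at the dip minimum. Your control may be working. SPR sees only the bottom few hundred nanometres, and the angle can fall for hours whether or not particles get in, probably because the film's base loosens. Particles nearing the gold scatter or absorb light, so the dip can grow shallower while the angle is still falling.

Save a full scan now and compare unscaled scans from dosing onwards, including yesterday's if you can retrieve them, because that now looks like a replicate. A sustained rise in minimum reflectivity with cationic ceria, while PEG and medium stay flat, points to penetration. Either way, run overnight, as you do for sections, or ideally 24 to 48 hours, and look for the angle climbing above baseline.

If reflectivity is flat too, it may just be early, but consider these:

1. The carrier is swelling or loosening the film through a change in salt, pH or stabiliser. Exchange the particles into running medium and check that they stay dispersed.
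2. The suspension has a lower refractive index than the medium. Your fall is roughly 0.001 index units, which would take substantial dilution with a water-based stock, and it should level off once the cell has filled. The critical angle would fall too. Match the carrier fraction in both liquids.
3. Dosing changes the oxygen supply. If you stop or recirculate the flow for particles but didn't for the medium run, Shewanella may be detaching. Keep flow and aeration identical.

If neither signal has risen by tomorrow, run plain medium for 20 to 30 minutes. A quick rebound means index mismatch, a slow recovery suggests swelling, and none suggests lasting restructuring or lost attachment. If the film recovers, resume with matched particles, with particle-free carrier at the same dilution on a second channel or film. That is the blank your medium-only run didn't provide.

Finally, section the film from this chip to see whether the ceria actually reached the gold. Restructuring alone can also raise reflectivity, and the response may vary with species and particle.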